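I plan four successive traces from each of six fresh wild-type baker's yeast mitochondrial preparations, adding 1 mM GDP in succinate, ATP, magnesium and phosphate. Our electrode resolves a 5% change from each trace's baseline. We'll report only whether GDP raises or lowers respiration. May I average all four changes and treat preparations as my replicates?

You would be combining a fresh stock's first response with later ones, which misleads when an unrepeatable early value pulls the mean far enough to change the conclusion. Here GDP can give about 2.3-fold stimulation initially and about 1.25-fold subsequently. Anyone comparing treatments must therefore separate the first trace and establish the plateau.

Your question, though, concerns direction alone. Both responses are increases over their own baselines, and even the smaller is well above your resolution, so no mixture of them can reverse the answer. Average all four, and test the direction across the six preparation means as planned.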